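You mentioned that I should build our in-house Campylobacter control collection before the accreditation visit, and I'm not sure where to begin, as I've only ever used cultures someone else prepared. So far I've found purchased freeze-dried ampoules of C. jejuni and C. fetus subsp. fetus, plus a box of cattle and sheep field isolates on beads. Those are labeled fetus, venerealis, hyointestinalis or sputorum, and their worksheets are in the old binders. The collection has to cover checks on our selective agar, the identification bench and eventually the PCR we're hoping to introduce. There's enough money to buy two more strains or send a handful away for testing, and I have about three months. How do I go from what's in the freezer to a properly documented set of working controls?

Build around the purchased strains, and buy reference venerealis and C. hyointestinalis, giving your PCR a trustworthy positive and a closely related negative. Treat field labels as provisional, since biochemical subspecies identification is unreliable. Check the worksheets, as venerealis can grow on the standard 1% glycine. Presumptive subsp. fetus needs growth above 1.1%, a cutoff to verify by testing your reference strains at several concentrations.

- In month one, gather certificates, revive the ampoules microaerobically on blood agar at 37°C for 48 to 72 hours, and confirm purity and identity.
- In month two, freeze separate master and working stocks at −80°C on beads or in 15 to 20% glycerol broth. Check recovery, stay within five passages, and never refill masters from working cultures.
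- In month three, record actual control runs, adding your laboratory's reference E. coli to check agar selectivity.

Give each strain a record of source, lot, passages, location and expected reactions. Keep field isolates, with their worksheets, as supplementary PCR challenges once genetically confirmed.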